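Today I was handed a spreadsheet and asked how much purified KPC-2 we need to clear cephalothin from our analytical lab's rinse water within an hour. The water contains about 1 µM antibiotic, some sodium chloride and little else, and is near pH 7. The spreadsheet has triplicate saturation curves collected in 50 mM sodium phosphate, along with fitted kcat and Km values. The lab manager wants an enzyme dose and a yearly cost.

At such low substrate, I expect first-order decay, with k = (kcat/Km)[E]. Removing 99% in time t needs [E] = 4.6/(t × kcat/Km), so any error in Km goes straight into the budget.

That makes the assay buffer my first concern. Phosphate inhibits KPC-2 competitively, multiplying Km by 1 + [phosphate]/Ki, and Ki is around 7 mM. Our rinse water has essentially none. If I use the spreadsheet as it stands, I could order up to about eight times too much enzyme. Its good fits cannot reassure me, since competition preserves the hyperbolic shape.

I won't simply divide by eight, because the bias depends on conditions. I'll collect fresh curves in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with stock-derived phosphate under 0.5 mM. I'll also vary each buffer from 10 to 100 mM, balancing ionic strength with NaCl, and look for Km rising at constant kcat.

Then I'll calculate the dose from the dilute HEPES constants and verify it in actual rinse water, where the salt level differs.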